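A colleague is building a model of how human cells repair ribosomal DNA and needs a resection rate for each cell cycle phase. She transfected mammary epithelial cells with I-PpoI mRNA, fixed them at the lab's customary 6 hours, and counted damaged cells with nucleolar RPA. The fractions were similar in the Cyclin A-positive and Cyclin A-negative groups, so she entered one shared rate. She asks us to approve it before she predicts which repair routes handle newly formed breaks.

The natural first move is to convert each endpoint fraction into a rate, but similar endpoints can conceal very different starts. S/G2 cells gain nucleolar RPA within 2 hours, whereas G1 cells generally begin near 4 hours. A shared rate would assign too many fresh G1 breaks to resection.

Before modeling, she should collect samples at 0, 1, 2, 4 and 6 hours and base the prompt response on the first 2 hours. Early γH2AX must show comparable cutting in both groups. She should count RPA within and around nucleoli, set the cutoff with inactive nuclease, and plot positive damaged cells over all damaged cells for each group. Sensitivity to CtIP depletion, together with RPA2 Ser4/Ser8 phosphorylation, would support calling this resection.

Each phase then needs its own onset, measured in her line. These curves describe cells, so they are not direct rates per break. The late G1 rise belongs in a separate term, whose cause stays open: ongoing recutting and inherently slow resection would both fit.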